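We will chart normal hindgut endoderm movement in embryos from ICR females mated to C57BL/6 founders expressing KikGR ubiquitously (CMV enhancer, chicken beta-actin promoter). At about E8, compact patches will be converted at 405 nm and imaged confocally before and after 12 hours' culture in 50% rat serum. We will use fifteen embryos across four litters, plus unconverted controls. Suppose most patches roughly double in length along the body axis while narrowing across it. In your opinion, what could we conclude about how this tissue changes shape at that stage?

You could conclude that the hindgut endoderm undergoes convergent extension at the tissue level at about E8, lengthening along the body axis roughly twofold in twelve hours while narrowing across it.

Photoconversion marks a defined group of cells and their descendants, and the red protein persists well beyond the culture period. Comparing each patch with its own starting outline therefore shows how that piece of tissue deforms. The narrowing is especially informative, because uniform growth would enlarge a patch in both directions, and random cell mixing would spread it without a preferred axis. Seeing the same change in most of fifteen embryos from four litters makes an oddity of one embryo or litter unlikely.

Since the aim is to describe normal development, it is reasonable to ask whether making a foreign protein in every cell disturbs it. The unconverted controls cannot answer this, as they also express KikGR and test only the effect of conversion. However, the founders developed into fertile adults while expressing the same transgene throughout their bodies, which is hard to reconcile with any serious disturbance of gut formation or axis elongation. To mislead you, the protein would also have to create an orderly, axis-aligned deformation, whereas toxicity would be expected to slow growth and reduce extension. It is not a credible explanation for this result, and it needs no additional experiment.

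I would report the fold changes in length and width for each embryo, measured along the curved endoderm surface, together with starting and final somite numbers. Patch outlines describe the change in tissue shape, while the contributions of cell intercalation, oriented division and cell shape change would be a question for subsequent time-lapse imaging. The proposed design supports the claim that this tissue narrows and extends as the embryo elongates.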